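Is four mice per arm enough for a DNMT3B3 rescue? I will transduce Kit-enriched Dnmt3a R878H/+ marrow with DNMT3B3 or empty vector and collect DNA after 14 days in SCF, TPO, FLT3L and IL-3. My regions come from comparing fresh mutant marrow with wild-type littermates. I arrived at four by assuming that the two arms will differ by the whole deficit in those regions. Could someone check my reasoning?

You may need nearer sixteen. Your calculation holds the empty-vector arm at the fresh mutant level, but it should climb. R878H is dominant negative yet leaves some DNMT3A working, and those cytokines probably keep the enzyme plentiful enough to refill part of the deficit.

Write the day-14 control as C = M + f(W − M), with M and W your fresh mutant and wild-type means. Get f from a 14-day empty-vector pilot over the same regions, as (pilot − M)/(W − M). This is worth doing because the rise is documented in few replicates. Otherwise, guess 0.25 to 0.5 and use the higher figure.

Even complete rescue then separates the arms by only W − C. At constant variance, multiply your sample size by about 1/(1 − f)², which turns four into sixteen at 0.5. Quote rescue as (treated − C)/(W − C), using your measured control.

Add wild-type DNMT3A as a positive control. Dnmt3a-null cells make a useful check, since they should barely move with either empty vector or DNMT3B3.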